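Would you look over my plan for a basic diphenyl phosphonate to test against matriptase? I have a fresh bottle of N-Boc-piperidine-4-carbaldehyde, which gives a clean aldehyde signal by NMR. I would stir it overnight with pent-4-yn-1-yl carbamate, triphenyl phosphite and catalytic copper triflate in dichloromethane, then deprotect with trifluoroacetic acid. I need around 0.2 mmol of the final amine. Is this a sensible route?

Yes, keep the Boc group and proceed. Boc causes trouble in this condensation with open-chain lysine and ornithine precursors. There, a singly protected nitrogen can close onto the aldehyde, and even double protection gives very little product, so an azide is the better mask for lysine. Your nitrogen is already part of a piperidine ring and has no hydrogen while protected, so that cyclisation is unavailable.

Stir the three components with the copper catalyst for 16 hours at room temperature, then purify. A reasonable expectation for the diphenyl ester is 30–50%. Remove Boc with trifluoroacetic acid in dichloromethane and isolate the salt, checking by NMR and mass spectrometry that the alkyne and both phenyl esters are intact.

That range is based on limited experience, so try a small batch through both steps. At the cautious end, you need 0.2/(0.3 × d) mmol of aldehyde, where d is your fractional deprotection yield. When you test matriptase, use progress curves and jump dilution to establish whether inhibition is irreversible.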